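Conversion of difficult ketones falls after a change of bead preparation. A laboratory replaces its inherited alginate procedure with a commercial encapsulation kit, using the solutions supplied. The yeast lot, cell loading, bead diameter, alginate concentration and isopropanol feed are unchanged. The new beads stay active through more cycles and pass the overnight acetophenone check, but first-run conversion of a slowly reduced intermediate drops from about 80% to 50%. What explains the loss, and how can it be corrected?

First suspect a change of gelling ion, from zinc in the inherited bath to calcium in the kit. With Candida parapsilosis, fresh zinc beads can convert slow ketones further, possibly because its reductase needs zinc, while calcium beads stay active through more cycles. Other yeasts may differ.

Alternatively, the kit may harden more aggressively at the expense of cell activity, through more calcium, barium, an additional cross-linker or a longer cure. A tighter gel or coating could also slow diffusion. Acetophenone hides these effects because it can finish overnight even at a much lower rate.

1. Compare the gelling ions, bath compositions, pH and curing times, asking the supplier if necessary.
2. Make beads with each alginate in each hardening solution, at equal size and curing time, and measure early rates and final conversion with the difficult intermediate. This shows which component carries the loss.
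3. Expose free cells to both baths, wash and assay. Lower activity than untreated cells indicates damage or inhibition. If the cells are unaffected and crushing the kit beads restores the rate, diffusion is responsible.

If the bath is at fault, return to the inherited one. For single runs, try chilled 2% w/v zinc chloride for 12 hours, wash three times with Tris and confirm enantiomeric excess. For overhardening, start with 50 to 100 mM calcium chloride for 30 minutes and rinse well. For diffusion, use smaller beads, less alginate or no coating. Adding 5 to 10 mM calcium chloride to a phosphate-free reaction medium helps softer calcium beads last.

If the kit's durability matters more, try more beads or longer runs. Either way, replace the overnight acetophenone check with a timed assay on the slow intermediate.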